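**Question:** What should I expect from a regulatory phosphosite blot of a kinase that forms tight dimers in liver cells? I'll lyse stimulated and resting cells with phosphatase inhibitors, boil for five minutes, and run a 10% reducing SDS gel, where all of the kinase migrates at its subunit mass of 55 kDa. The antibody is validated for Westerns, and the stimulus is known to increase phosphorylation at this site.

**Best answer:** Most people would worry about losing phosphate during lysis, but your inhibitors cover that. The tight pairing is more interesting, since a bound neighbour can block a probe and make its target seem rare. Kinase dimers that survive SDS can hide phosphosites this way, even while other antibodies detect them.

For that to happen, though, the subunits must still be together on the membrane. Yours all run at subunit mass, so your ordinary preparation already separates them. Expect a 55 kDa band that strengthens with stimulation. Keep the five-minute boil, and normalise to total kinase as usual.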